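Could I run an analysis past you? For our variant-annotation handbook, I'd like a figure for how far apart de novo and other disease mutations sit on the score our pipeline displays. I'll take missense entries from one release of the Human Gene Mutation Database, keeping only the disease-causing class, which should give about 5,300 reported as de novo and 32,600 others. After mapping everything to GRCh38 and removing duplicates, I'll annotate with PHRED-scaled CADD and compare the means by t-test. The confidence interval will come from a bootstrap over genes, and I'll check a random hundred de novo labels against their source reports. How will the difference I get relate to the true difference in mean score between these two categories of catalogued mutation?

Let's follow one variant from its source report to our final average. First it has to be published and classed as disease-causing. Plenty get left behind there, and prediction scores may have influenced which were accepted. That would matter if we were describing all disease mutations in nature, but our target is the catalogued ones, so this selection is part of the population we want.

Next it receives a label. Some variants in the other group will really have arisen de novo without being reported that way, but our categories concern what was reported. Actual labelling errors would generally shrink the gap. If 5% of the de novo group were typical members of the other group, we would lose about 5% of the difference. Our hundred-report check would expose an error rate large enough to matter in that group.

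Then we map, deduplicate and annotate. Missense substitutions generally map cleanly, and CADD scores essentially every possible single-base substitution, so few should fall out. Even losing 1% of one group, with scores five points from its mean, would move the result by only about 0.05.

Finally, the score enters a mean. PHRED-scaled CADD is a logarithmic transformation of rank, so raw scores could give a different picture of the separation. But the handbook is about the number our pipeline displays, which makes the PHRED scale the right one to average. Variants cluster within genes, so the t-test may look too certain, but that does not shift the difference, and our gene bootstrap allows for the clustering.

We should therefore get essentially the true difference in mean displayed score between these two catalogued categories, with no material systematic bias. We can report it in PHRED points with the database release and CADD version. Since we have nearly a census of that release, the bootstrap interval mainly shows how much the figure depends on which genes are represented.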